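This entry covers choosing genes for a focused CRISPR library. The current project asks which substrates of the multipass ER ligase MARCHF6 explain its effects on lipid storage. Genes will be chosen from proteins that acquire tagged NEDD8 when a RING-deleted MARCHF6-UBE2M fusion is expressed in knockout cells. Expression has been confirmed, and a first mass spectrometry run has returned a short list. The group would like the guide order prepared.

1. Hold the order until transfer has been demonstrated. A fusion that retains its membrane region can be expressed yet almost inactive, so the list could be mostly background.
2. Fuse UBE2M to the smallest plausible cytosolic binding region and to a longer version, both without the RING. Soluble fragments can label membrane-anchored substrates, so lost localization is no reason to exclude them.
3. Compare both with the existing fusion, using unfused MARCHF6 as the baseline. Require increased total NEDD8 conjugates and modification of the known substrate squalene monooxygenase. Support for short fragments comes only from AMFR, so these measurements must decide.
4. Generate the list from passing constructs, preferably two, using nickel and then streptavidin purification. Different boundaries recover different proteins. If none passes, find candidates another way.
5. Confirm leading candidates by binding and denaturing ubiquitination assays with intact MARCHF6, because labeling alone does not establish a substrate.
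6. Order the guides, including established substrates even if they were undetected. Fragments may miss proteins recognized within the bilayer.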